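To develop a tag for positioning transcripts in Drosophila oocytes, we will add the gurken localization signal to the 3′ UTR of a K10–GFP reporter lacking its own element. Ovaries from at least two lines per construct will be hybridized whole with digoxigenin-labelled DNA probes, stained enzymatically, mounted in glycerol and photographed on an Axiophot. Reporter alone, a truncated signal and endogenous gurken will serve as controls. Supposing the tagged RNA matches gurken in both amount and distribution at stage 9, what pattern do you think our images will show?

The images should show a compact, dark crescent or cap at the dorsal anterior corner of the stage 9 oocyte, lying closely around the nucleus. It should look like the endogenous gurken control, with little stain in the remaining ooplasm.

By this stage, the oocyte nucleus has moved from the posterior to the anterior margin, and gurken RNA is concentrated between it and the neighbouring cortex. An RNA present in the same amount and place should give the same pattern. With the usual alkaline phosphatase substrates, the deposit will be blue-purple, and the nucleus will appear as a paler area beside it. The cap will sit at one corner in side views and look more central when the dorsal surface faces the objective.

Enzymatic staining can saturate and spread, which limits fine comparisons of intensity. However, an oocyte at this stage is roughly 100 µm across, so a cap beside the nucleus is easily distinguished from a full anterior ring or diffuse RNA. Ordinary monitoring of colour development is enough for that purpose.

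A probe against the GFP sequence will identify the reporter specifically. Reporter alone should give no dorsal anterior cap, and the truncated signal should give a weaker cap or none if it removes essential sequence. Seeing the cap in independent lines carrying the full signal would show that the tag directs this reporter to the gurken site.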